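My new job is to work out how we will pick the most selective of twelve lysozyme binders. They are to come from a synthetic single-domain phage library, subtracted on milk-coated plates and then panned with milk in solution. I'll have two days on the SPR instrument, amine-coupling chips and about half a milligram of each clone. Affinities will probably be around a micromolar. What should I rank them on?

Selective against what, though? My instinct is to look outside the blocker for competitors, since the library will already have been subtracted against everything in it. But that treats the purpose of a step as its result. With a mixed blocker, I don't know how well any one protein is presented. If a relative of the target is obscured there, clones that recognise their common features may come through with the rest.

Going through milk, I have caseins, β-lactoglobulin, serum albumin, immunoglobulins and α-lactalbumin. The last has the lysozyme fold. If I ranked on lysozyme affinity and a flat albumin trace, my winner could be a clone that can't distinguish the two relatives at all.

That can happen despite both the subtraction and the soluble milk, and clones from one selection can differ widely, so all twelve need testing on purified bovine α-lactalbumin. I'll also ask for milk-only phage ELISA wells each round, because a strong signal there would be an early hint.

On the chip I'll put lysozyme, α-lactalbumin with its calcium state noted, and serum albumin. Each clone goes over in eight doubling concentrations ending at 10 µM, with lower ones added if it saturates. Albumin only needs reading at the top concentration, and the parent scaffold goes over all three. I'll use one fitting model, call the affinities apparent, and rank the albumin-negative clones by Kd(α-lactalbumin)/Kd(lysozyme), largest first.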